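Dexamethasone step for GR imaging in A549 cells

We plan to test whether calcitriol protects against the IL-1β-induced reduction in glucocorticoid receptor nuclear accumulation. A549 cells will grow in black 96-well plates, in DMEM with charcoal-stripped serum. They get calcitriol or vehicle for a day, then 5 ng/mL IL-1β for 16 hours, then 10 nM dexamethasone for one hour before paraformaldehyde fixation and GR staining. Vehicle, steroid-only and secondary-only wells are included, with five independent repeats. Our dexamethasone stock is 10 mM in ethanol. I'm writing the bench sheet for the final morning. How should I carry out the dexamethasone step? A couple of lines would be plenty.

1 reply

Going from 10 mM to 10 nM is a millionfold dilution, so you need intermediates, but the more consequential choice is whether to replace the medium or add to it. Replacing it would remove IL-1β, calcitriol and whatever the cells have secreted overnight, just as you start measuring. Kinase signalling can relax within an hour, so some of the impairment you hope to rescue could fade. A small addition avoids that, and diluting the existing treatments by a tenth for the last hour should matter very little.

Ethanol could disturb the cells at high levels, but the scheme below adds only 0.01%, matched in the controls. Loss of steroid to plastic is also a minor worry, because dexamethasone is comfortably soluble at these concentrations and the working solution is made fresh in medium containing stripped serum.

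I would not raise the dose to get a brighter nucleus. At 10 nM you should get clear translocation while leaving room to see inhibition, and your vehicle and steroid-only wells will show that window. One hour is also long enough for accumulation to be levelling off, so the minute or two spent crossing a plate with a multichannel is unlikely to create a treatment difference.

Assuming 100 µL per well, I am confident the ordinary approach will serve, and would put this on the sheet: "Dilute 10 mM dexamethasone 1:100 in ethanol (10 µL plus 990 µL), then 1:1,000 in warm stripped-serum DMEM (10 µL into 10 mL) to give 100 nM. Without removing any medium, add 11 µL per well for 10 nM final, giving no-steroid wells 11 µL of the same medium containing 0.1% ethanol. Mix gently, return to 37°C for 60 minutes, and fix in the order of addition."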